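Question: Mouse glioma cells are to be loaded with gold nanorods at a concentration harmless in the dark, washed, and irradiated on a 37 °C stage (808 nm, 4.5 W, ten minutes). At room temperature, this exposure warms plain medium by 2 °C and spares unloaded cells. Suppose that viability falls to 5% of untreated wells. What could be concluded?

Model answer: Chemical toxicity is an unlikely explanation, since this loading is harmless without light.

However, the light's harmlessness was established from a different baseline. The nearer a system starts to its limit, the less extra load it bears, and an average can conceal a local peak. Here, starting at 37 °C can cut the power that unloaded cells tolerate roughly three- to fivefold, probably because little thermal margin remains and the cell layer runs hotter than the medium. A thermal dose calculated for 39 °C would be falsely reassuring.

We could conclude that the treatment kills, but not that nanorods contribute. Expect 4.5 W to be harmful alone. Titrate unloaded cells on the warm stage from 0.5 to 2.5 W in half-watt steps, comparing 24-hour viability and cell counts with equally warmed, unirradiated wells. Then, below the first decline, compare untreated, laser-only, particle-only and combined wells. Credit the nanorods if only the combination loses viability.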